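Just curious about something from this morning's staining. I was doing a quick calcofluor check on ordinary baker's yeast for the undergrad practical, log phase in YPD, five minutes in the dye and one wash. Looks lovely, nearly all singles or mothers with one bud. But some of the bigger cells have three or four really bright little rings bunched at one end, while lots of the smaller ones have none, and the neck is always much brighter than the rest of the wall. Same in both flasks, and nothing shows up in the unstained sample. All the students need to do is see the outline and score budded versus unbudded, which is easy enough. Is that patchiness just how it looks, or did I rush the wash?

That's just how it looks, and your wash was fine. Calcofluor binds chitin, which budding yeast concentrates in a few places and spreads only thinly through the rest of the wall.

The little rings are bud scars, one left on the mother for every daughter she has produced. Your bigger cells with three or four have divided that many times, while the small ones without any are daughters that have yet to finish their first budding. Scars bunched at one end are typical of the axial budding of haploids, though diploids can also have several at one pole. The neck is bright because a chitin ring forms there as the bud emerges, followed by a chitin septum at division. A poor wash would give you a general haze between the cells.

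Keep the protocol as it is. For the practical, tell the students that a bud must have its own outline, so that they don't score a bright scar as one, and give them a rule for mothers with nearly full-sized daughters still attached. If you take photographs, set the exposure for the side wall and let the necks saturate, or small buds can be hard to see. Anyone who finishes early can count scars, focusing up and down, to find the oldest mother on the slide.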